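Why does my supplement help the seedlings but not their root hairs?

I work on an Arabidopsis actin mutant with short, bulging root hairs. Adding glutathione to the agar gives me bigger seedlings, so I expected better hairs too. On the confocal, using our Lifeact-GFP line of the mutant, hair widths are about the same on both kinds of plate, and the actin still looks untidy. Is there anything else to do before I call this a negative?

Yes, measure the mutant without Lifeact. The probe changes actin behaviour and could be reducing the bulges on both plates, which would shrink any difference. Untidy actin doesn't prove it harmless, as shape can recover while actin remains abnormal. I only know of limited yeast evidence for this hiding a treatment, so check directly.

Sow tagged and untagged wild type and mutant on both media, confirm the growth benefit, and measure hairs in brightfield. Slimmer hairs in the untreated tagged mutant than in the untagged one indicate suppression. For each independent sowing, subtract treated from untreated width. Then take that improvement in untagged plants minus the improvement in tagged plants, and put a confidence interval on it. If the probe affects starting width or response, trust the untagged plants and use phalloidin for actin.

If they still bulge just as much, Lifeact isn't your explanation. You could then knock out a glutathione-degrading enzyme, try twofold dilutions, and remeasure with untreated double mutants as controls. That may expose a shape effect. Needing more suggests nutrition, stronger rescue suggests intact glutathione, and no change is inconclusive.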